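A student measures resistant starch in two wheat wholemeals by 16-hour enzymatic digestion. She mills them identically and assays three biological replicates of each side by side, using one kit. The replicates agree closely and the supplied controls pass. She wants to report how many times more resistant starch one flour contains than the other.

Question 1. What could her passing controls miss?

Changing only the pancreatic α-amylase lot can double a wholemeal result while controls and purified starch scarcely change. How commonly this occurs is unknown.

Question 2. Why might this not cancel in her ratio?

Each flour can respond differently. If one reading doubles and the other rises less, the ratio changes too.

Question 3. What should she do before reporting?

She should repeat the comparison with a second lot, keeping everything else fixed. If the ratios disagree, she should report each and conclude only what both support.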